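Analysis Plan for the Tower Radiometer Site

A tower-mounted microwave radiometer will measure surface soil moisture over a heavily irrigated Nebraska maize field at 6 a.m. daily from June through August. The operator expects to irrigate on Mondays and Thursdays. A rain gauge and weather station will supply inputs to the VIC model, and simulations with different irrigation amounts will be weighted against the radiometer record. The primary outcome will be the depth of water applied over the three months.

Each simulation will apply water only during the operator's logged hours and days. With satellite-like sampling in VIC, using the true schedule typically holds bias to around 15% or less, whereas smoothing twice-weekly watering into a continuous flow overstates the season by about a third. A tower observing at the same hour faces the same mismatch. Weekly correlation stays high despite it and will not count as validation of the total.

Assimilation windows will span about 24 days to reduce bias from noise. Readings over an adjacent unirrigated area will be used to check for an instrument–model offset.

Since laboratories report differing timing effects, we will quantify ours. We will simulate equal water continuously and on the twice-weekly schedule, then change the continuous total to obtain S = Δmoisture/Δirrigation, using mean 6 a.m. values. For a near-linear response, the error is (scheduled moisture − continuous moisture)/S.

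Where the log has gaps, we will use a continuous rate if this error is within our tolerance. Otherwise, we will retrieve irrigation under each plausible schedule and report the spread.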